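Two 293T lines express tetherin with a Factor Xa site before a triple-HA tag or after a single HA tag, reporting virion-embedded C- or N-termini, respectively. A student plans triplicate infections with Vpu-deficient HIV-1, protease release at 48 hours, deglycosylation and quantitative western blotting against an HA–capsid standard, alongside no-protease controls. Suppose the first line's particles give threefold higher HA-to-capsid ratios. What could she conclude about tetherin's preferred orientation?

Factor Xa cuts the tether and releases particles carrying whichever tetherin fragment was anchored in their envelope. In the first line, the HA tags stay with the C-terminal fragment, while in the second, the tag stays with the N-terminal fragment. The blot detects HA epitopes, so the HA-to-capsid ratio depends on both the number of fragments per particle and the signal each fragment produces.

Because each orientation is counted with a different protein, we need to ask whether a difference between the constructs could be large enough to explain the result. Here it could. Each C-terminal fragment carries three epitopes and each N-terminal fragment carries one. Equal numbers of the two would give roughly threefold more signal in the first line, matching the observation in both size and direction. A common HA–capsid standard does not remove this difference, and neither do replication or no-protease controls.

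She therefore cannot conclude that tetherin prefers to insert its C-terminus into virions. Dividing by tag number gives about 1:1, which is compatible with no preference. That does not establish equality either, since three adjacent epitopes need not bind exactly three times as much antibody.

To determine the orientation, she should give both constructs the same tag, or calibrate each against a standard bearing its own tag, and compare lines with similar surface tetherin and trapping activity. A C-terminal excess that persisted would then support a real preference.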